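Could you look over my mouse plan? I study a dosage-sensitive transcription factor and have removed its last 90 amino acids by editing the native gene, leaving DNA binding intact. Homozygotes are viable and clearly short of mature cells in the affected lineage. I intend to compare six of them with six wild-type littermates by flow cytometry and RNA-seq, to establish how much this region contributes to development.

Start crossing your deletion to a null allele today, alongside the homozygote breeding. Losing a regulatory domain can double or triple a factor's abundance, and the surplus can soften even an obvious defect.

Before sequencing, run intracellular flow on stage-matched cells with an antibody recognizing a retained region. From geometric means, calculate R = (mutant − null)/(wild type − null). Phenotype both mutants, but base your main comparison on the one with R closest to one. Evidence for this compensation comes from a single factor, and homozygotes will do if your protein proves unchanged.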